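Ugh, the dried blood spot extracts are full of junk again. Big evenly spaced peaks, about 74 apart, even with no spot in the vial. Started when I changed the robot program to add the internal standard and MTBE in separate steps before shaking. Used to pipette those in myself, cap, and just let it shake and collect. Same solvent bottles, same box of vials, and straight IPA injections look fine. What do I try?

That spacing says siloxanes, most likely from the septa. The robot now pierces the PTFE face before shaking, so MTBE splashes onto the silicone behind it. Previously you shook with the septum intact, and straight IPA injections skip that exposure.

For now, go back to adding the standard and MTBE before capping, so the only puncture comes at collection. To confirm it, run three no-spot blanks: one the old way, one the new way, and one filled by hand but pierced before shaking. If only the old way is clean, it's the septum. If only the new program is dirty, check the robot's dispensing path, wash vials and the septum on its internal standard stock.

If you want to keep the additions automated:

- Switch to plain PTFE discs with no backing, which should remove most of the signal. Use a conical side-port needle (point style 5), since blunt ones can core the discs and clog. They don't reseal, so keep waiting vials at about 4 °C, process promptly and check for leaks and evaporation. Foil liners may also work, but pre-slit silicone is unlikely to help.
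- Have the robot dispense into open vials, then cap them before shaking.
- Combine the standard and MTBE into one addition, if recovery holds, and shake gently enough to keep liquid off the cap. This may only reduce the peaks.

Replace any standard stored under a repeatedly pierced cap, rinse the syringe and get a clean blank through the whole program before using more spots. Repunch important samples if you can, since the siloxanes may have suppressed coeluting analytes.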